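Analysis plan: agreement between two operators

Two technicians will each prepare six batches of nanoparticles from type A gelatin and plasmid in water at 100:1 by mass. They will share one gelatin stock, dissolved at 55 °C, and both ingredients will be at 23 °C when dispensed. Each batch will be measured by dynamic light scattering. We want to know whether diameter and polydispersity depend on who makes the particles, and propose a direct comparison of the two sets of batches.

Particle sizes in this system reflect the temperature at which gelatin meets DNA. Mixing at 55 °C yields much larger, less uniform particles than mixing at 37 °C or room temperature, so operators drawing on a hot stock at different times could differ for that reason. Here, both solutions are at 23 °C on contact, and no batch undergoes hot mixing. We will therefore compare the operators directly, treating each batch as one replicate and reporting the differences in mean diameter and polydispersity with 95% confidence intervals.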